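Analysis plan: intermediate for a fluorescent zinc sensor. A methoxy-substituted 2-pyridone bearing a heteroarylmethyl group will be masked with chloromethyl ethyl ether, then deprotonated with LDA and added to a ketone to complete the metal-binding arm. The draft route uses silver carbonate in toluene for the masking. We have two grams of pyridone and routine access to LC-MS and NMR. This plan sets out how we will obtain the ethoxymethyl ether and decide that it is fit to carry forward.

The acceptance criterion will be attachment through oxygen. Silver usually directs alkyl halides there, but chloromethyl ethyl ether can give solely the N-alkylated pyridone, and low solvent polarity also favours nitrogen. We will therefore replace the draft conditions.

A trial portion in dry DMF (0.3 M) will receive diisopropylethylamine (2 equivalents), then chloromethyl ethyl ether (3 equivalents, a volatile carcinogen requiring a hood). After 3 hours at room temperature, we will add water, extract with ethyl acetate, record the crude NMR ratio and separate on silica. Oxygen should be favoured severalfold. That expectation has narrow support, so a poor ratio will prompt a screen of solvent polarity.

Assignment will rest on the acetal methylene carbon: near 91 ppm indicates oxygen, and 71–78 ppm indicates nitrogen. HMBC correlations to both carbons flanking nitrogen will confirm the latter. The masses are identical, and either isomer can give a proton singlet around 5.7 ppm.

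Only the O-ether will advance, because N-protected material can form a deeply coloured anion with LDA yet fail to add to the ketone.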